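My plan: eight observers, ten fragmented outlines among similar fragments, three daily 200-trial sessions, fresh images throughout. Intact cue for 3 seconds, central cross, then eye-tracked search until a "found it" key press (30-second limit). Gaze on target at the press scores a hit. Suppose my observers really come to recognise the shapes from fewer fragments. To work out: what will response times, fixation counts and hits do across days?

Let's follow the evidence from the screen to the key press. The cue supplies a template, the cross fixes the starting point, and each fixation samples some fragments. If fewer fragments now suffice, we can recognise the target from a poorer or more peripheral glimpse, pass over it less often and spend less time confirming it. Fresh images leave remembered layouts behind, while knowledge of the ten shapes carries forward.

That evidence then becomes a decision, and here we could be fooled, because observers might simply grow more willing to press on weak evidence. That would also cut time and fixations. But a hit requires gaze on the target, and a guess among similar fragments will usually land elsewhere. A shift large enough to produce a substantial speed-up should therefore cost hits. A small shift could hide near ceiling, but it is a poor explanation for much faster search with accuracy maintained.

Next the decision becomes a recorded number, and searches lasting over 30 seconds get left behind. If we average only completed trials, we drop more hard searches on day one and understate the improvement. Timeouts would have to be very common to erase it, and we can keep them as censored times. The key press itself adds a fairly constant few hundred milliseconds, which is small beside searches lasting seconds.

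So we expect response times and fixation counts to fall together across days, probably most steeply early on, while hits rise or stay high if they start near ceiling. Most of the time saved should come from making fewer fixations, with much less change in their duration, and timeouts should become rarer. Faster search with steady or improved hits is what we should see from the recognition gain you describe.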